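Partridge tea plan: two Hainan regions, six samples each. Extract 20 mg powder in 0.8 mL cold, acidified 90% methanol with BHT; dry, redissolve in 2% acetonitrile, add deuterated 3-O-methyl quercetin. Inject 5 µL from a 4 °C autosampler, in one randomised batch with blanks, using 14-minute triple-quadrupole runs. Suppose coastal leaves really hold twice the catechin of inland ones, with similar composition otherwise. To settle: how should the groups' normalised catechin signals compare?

Let's follow a catechin molecule out of the powder. Its main enemies are oxidising enzymes, alkaline conditions and heat. It lands in cold, acidified methanol, where it dissolves well, the enzymes are inactivated and BHT offers some extra protection. During drying it remains in an acidic residue, and then it enters 2% acetonitrile, where it is polar enough to redissolve. Twelve 14-minute runs take under three hours, or perhaps five with blanks, so its wait at 4 °C is short. Little should oxidise or epimerise, and an equal fractional loss would preserve our ratio anyway. To erase the difference, coastal extracts would have to lose half their catechin relative to inland ones, which similar composition and randomised order make implausible.

The internal standard has a less comfortable time, because methyl quercetin is more hydrophobic and could partly stick to the vial in such a watery solvent. It also arrives too late to correct extraction losses, and it elutes separately from catechin. However, it meets essentially the same conditions in both groups, so these effects should add some scatter or a common scaling factor without favouring either region.

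Finally, our molecule reaches the electrospray, where crowding could flatten the response. If we assume roughly 0.1 mg of catechin per gram and redissolve in the original volume, we inject about 12 ng, which is usually manageable. Much richer leaves or a much smaller final volume could compress the ratio, but nothing given points to that, and diluting a pooled extract will readily confirm linearity.

We should therefore expect the coastal group's normalised catechin signal to be about twice the inland group's. The molecule should reach the instrument essentially unchanged, and shared recovery and response factors cancel. The plan supports that relative comparison as it stands, although absolute concentrations would need a catechin calibration.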